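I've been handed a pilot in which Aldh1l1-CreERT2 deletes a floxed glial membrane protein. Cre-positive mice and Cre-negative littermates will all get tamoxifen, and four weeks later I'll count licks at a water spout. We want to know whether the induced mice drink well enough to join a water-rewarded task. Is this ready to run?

Tamoxifen could upset drinking, but both groups get it, so that won't skew the comparison.

I do notice that one marker chooses the cells, and markers often extend to cell types that nobody surveyed. Anti-Ly6G, meant to remove neutrophils, can also cost an allergic lung its eosinophils, probably directly, so neutrophils get undeserved credit.

That trap needs a claim about which cells caused the effect. Aldh1l1 is present in tongue Schwann cells, and this driver can lower a floxed protein in tongue nerves, so I couldn't pin poor licking on astrocytes. But I'm only asking whether these mice drink enough, and the answer holds wherever the deletion acts. I'll run the pilot as written and compare licks between genotypes.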